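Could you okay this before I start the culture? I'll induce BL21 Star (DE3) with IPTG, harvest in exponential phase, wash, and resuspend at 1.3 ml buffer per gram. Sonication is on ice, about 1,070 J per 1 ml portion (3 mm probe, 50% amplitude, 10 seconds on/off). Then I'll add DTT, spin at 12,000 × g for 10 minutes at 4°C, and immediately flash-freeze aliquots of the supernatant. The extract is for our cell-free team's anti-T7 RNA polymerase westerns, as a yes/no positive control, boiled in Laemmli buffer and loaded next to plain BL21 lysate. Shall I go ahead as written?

The extract only has to supply enough recognisable T7 RNA polymerase to give a band near 99 kDa. BL21 Star (DE3) carries the gene on its chromosome under lacUV5 control, so IPTG induction should produce it without any plasmid, and an exponential-phase harvest suits that. Plain BL21 lacks the DE3 prophage, which makes it a sensible negative. The Star mutation affects RNase E and gives me no reason to expect trouble with that comparison.

About 1,070 J into 1 ml is a substantial dose, and I would think harder about heating if this extract had to drive transcription and translation. Here, though, the sample will be boiled in Laemmli buffer, so lost activity is irrelevant. Heat could matter if it aggregated the polymerase and sent it into the pellet, but pulsing on ice limits that risk, and partial loss would still leave a usable yes/no control. At 1.3 ml of buffer per gram, the lysate will be very concentrated, so there should be plenty of margin.

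The polymerase is normally soluble at these expression levels and will stay in the supernatant at 12,000 × g. That spin may leave membrane fragments and a few intact cells, but neither matters after boiling in SDS. Likewise, the run-off incubation and dialysis sometimes used for cell-free extracts serve expression performance, and would add nothing to a western.

Proteolysis is the other plausible concern, since the outer membrane protease OmpT can nick T7 RNA polymerase during lysis. BL21 strains lack OmpT and are deficient in Lon, however, and cold handling followed by immediate freezing gives the remaining proteases little opportunity. DTT is compatible with a reducing gel, and aliquots avoid repeated thawing. I see nothing that a pilot preparation would reveal sooner than the first blot will.

Yes, go ahead and start the culture as written.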